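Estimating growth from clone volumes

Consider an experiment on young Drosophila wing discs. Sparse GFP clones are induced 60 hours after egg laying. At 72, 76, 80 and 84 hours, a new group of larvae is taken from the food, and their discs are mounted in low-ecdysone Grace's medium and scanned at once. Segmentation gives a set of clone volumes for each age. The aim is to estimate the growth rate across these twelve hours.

When young discs must grow for hours in culture, adenosine deaminase is added at about 8.3 ng/ml, because extracellular adenosine may restrain proliferation. Here, however, each disc is scanned immediately after dissection. All the measured growth took place inside a larva, so the enzyme is unnecessary and the ordinary analysis applies. Average the natural logarithms of clone volume within each larva, and regress these values on age in hours. If the plot is straight, its slope is the growth rate, and ln 2 divided by that slope is the doubling time.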